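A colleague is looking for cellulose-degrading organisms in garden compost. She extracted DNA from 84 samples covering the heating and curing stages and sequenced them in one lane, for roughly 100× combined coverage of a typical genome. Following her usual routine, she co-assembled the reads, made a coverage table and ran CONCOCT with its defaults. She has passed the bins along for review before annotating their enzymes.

These bins deserve a second attempt before annotation. Each sample contributes only about 1.2×, so many table entries will be near zero. After pseudocounts and logarithms, those entries fit Gaussian clusters badly, which can split or mix genomes.

The main repair needs no new sequencing. She should return to the alignments, count reads in each sample for every contig longer than 1 kb, and fit a multinomial mixture with MetaGen, selecting the cluster number by BIC. This treats a contig's reads as draws from its genome's distribution across samples, making the 84 samples an asset. Collapsing them into one deep column would throw that signal away. Closely related strains may still stay together.

If she prefers CONCOCT next time, the same lane should go to around a dozen samples from distinct composting stages, each profiled individually at about 8×.

Improvement is not guaranteed, as the support is largely simulated and other groups' results vary. She should run both tools on a comparable simulated community, then compare the completeness and contamination of her two real bin sets using single-copy genes.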